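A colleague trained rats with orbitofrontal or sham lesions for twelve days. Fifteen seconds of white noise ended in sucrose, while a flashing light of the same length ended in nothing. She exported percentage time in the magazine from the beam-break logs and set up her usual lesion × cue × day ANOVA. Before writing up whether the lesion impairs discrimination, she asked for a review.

A rat expecting sucrose may linger in the magazine, check it repeatedly or just approach sooner. Identically trained rats differ in this, and the most informative measure can move with training, cohort and possibly surgery. Her ANOVA could therefore mistake brief visits for poor learning.

She should return to the logs and extract each trial's entries, percentage time and 15 seconds minus entry latency. Trials without activity receive zeros, and rats already inside need one consistent latency rule. For each rat separately, she should pool all cues and days, z-score the three columns and fit a principal component analysis without cue labels. The first component, oriented toward approach, scores each trial. After checking its loadings and curves for drift, she can run her ANOVA on its daily cue means, reporting all three raw measures beside it.

A lesion × cue or lesion × cue × day interaction that persists in the component better supports a deficit. One found only in raw measures suggests altered style. Lesion evidence is slight and false-positive rates are untested, so she should compare every rat's component with its raw curves.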